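After a day with an ATP-competitive AKT inhibitor, the total AKT band on a blot may be fainter although actin is unchanged. The reason is unknown. Dividing phosphorylated AKT by that weakened band inflates the apparent rise in phosphorylation.

Sucrose preference in mice is sucrose drunk divided by all fluid drunk. An unaccustomed saline injection can raise water consumption, probably through stress, so preference sinks and mimics a loss of pleasure. In each case, the procedure alters the denominator.

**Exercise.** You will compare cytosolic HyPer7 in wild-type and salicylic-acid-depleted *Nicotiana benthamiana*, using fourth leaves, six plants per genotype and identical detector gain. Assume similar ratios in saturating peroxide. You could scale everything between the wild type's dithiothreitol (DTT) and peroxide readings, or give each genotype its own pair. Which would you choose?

**Solution.** Separate scales let the tested variable act on the standard as well as the measurement, and the final number cannot show which moved. Genotype here takes the place of drug or injection, and the DTT minimum that of total AKT or water.

Suppose both genotypes rest at 1.2, with maxima of 3.2. A floor of 0.7 gives 20%, whereas a floor of 1.6 gives −25%. Identical leaves would appear very different.

Choose the shared scale. DTT can oxidise HyPer7 in salicylic-acid-depleted leaves, probably by stimulating peroxide formation. Confirm its direction in each genotype by reading 10 mM DTT and mock at three minutes. A floor specific to the depleted plants would require cytosolic ascorbate peroxidase, without DTT, verified against an enzyme-free control. Lacking that, apply wild-type endpoints to both, as the similar maxima permit, and label the axis "wild-type-referenced".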